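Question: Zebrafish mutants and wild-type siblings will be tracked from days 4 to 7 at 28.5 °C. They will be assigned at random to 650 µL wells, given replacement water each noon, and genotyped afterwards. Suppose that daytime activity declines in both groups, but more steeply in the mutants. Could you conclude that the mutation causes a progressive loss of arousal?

Model answer: Plate position is an unlikely explanation, since wells are assigned at random.

However, the upkeep itself imposes a repeated challenge. When water escapes from a small volume and is returned all at once, solutes concentrate and are then rapidly diluted. Giving two groups the same challenge does not guarantee the same response.

Both genotypes here undergo daily salinity changes and disturbance. Refilled larvae reportedly sustain their behavior less well, probably because of the salt, although this is untested. The decline in wild types fits that concern. Mutants might simply cope worse, so the result could overstate an arousal defect or suggest one that does not exist.

The experiment should be repeated in a sealed plate, which larvae of this age tolerate even though oxygen might seem limiting. Fill the wells to the rim on the evening of day 4, dry the rims, apply optical qPCR film, and set thresholds through it. Add nothing afterwards. Load extra larvae, and exclude wells with leaks or with bubbles, which interfere with tracking. Wild types should then stay active through the last day, and a decline persisting in the mutants could no longer be blamed on refilling.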